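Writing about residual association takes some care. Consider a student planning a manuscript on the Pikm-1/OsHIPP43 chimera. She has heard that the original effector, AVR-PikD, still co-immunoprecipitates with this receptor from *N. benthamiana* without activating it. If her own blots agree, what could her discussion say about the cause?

She can state that association does not require the integrated domain, since AVR-PikD also precipitates with Pikm-1 lacking it. That leaves open whether the contact is direct or specific. Although binding to the purified replacement domain is undetectable, a weak contribution remains possible, as AVR-PikD interacts with OsHIPP43 in yeast two-hybrid assays. She should include the deletion from her first blot and, if it retains the effector, write that the rest of the receptor is sufficient for association. Her claim of switched specificity should rest on effector-triggered cell death with Pikp-2, checked against a no-effector control.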